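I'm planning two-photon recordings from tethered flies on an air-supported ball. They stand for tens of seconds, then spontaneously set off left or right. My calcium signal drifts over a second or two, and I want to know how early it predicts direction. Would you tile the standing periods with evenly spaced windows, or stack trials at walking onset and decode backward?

Best answer: Stacking gives you an onset that has two possible sources, and a result can look impressive just by having plenty of the wrong one. Memory researchers meet this when children recall answers to sums. Short sums give more memorable answers, possibly through having fewer competing subtotals, so a condition full of them seems resistant to forgetting.

Your hidden advantage is the drift. Activity that leans left at takeoff probably leaned left a second earlier, and stacking hides every leftward lean after which the fly stayed put. In simple models this gives steadily rising accuracy from a signal that forecasts nothing. I'd suspect the same risk in flies, with relaxation time being reported as planning time.

Go with tiling. Use past-only windows, label them left, right or still standing within each horizon, and keep their natural proportions in held-out tests. Don't regroup them by time until walking, which brings the bias back. If you add a stacked plot, go beyond shuffled labels and run the same decoder on simulated activity with your measured dynamics and randomly gated starts.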